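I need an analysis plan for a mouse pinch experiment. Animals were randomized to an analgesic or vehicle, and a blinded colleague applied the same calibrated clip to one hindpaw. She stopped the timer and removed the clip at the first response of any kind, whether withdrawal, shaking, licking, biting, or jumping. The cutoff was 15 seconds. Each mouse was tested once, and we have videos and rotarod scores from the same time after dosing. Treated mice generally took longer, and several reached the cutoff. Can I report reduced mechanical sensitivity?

Yes, provided the rotarod scores show that movement is intact. A standard latency analysis fits this experiment.

Pinch scores can mislead when the clip stays on for a sustained period and only licking is totaled. A strongly responding mouse may spend that period shaking its paw, lick less, and appear protected. Your colleague stopped the timer at the first response of any kind. A mouse that shook instead of licking would have ended its trial just the same, so a switch between those behaviors cannot explain the longer latencies. You can use the measurements as they stand.

1. Make one row per mouse, with treatment, latency, and whether a response occurred before the cutoff. The animal is the experimental unit.
2. Apply any exclusion rules you set beforehand, such as a slipped clip, without looking at treatment labels. Report what was excluded.
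3. Enter mice that had not responded by 15 seconds as right-censored. Their latency is known only to exceed the cutoff, and treating it as exactly 15 seconds would understate it.
4. Draw Kaplan-Meier curves showing the proportion of each group yet to respond, and compare them with a log-rank test.
5. Report each group's median latency, with a confidence interval where it can be estimated, and the number reaching the cutoff. If fewer than half of a group responded, say that its median exceeds 15 seconds.
6. Compare the rotarod scores, looking at the size and uncertainty of any difference. Sedation or weakness can delay a response without changing sensation.

If the analysis supports longer latencies and motor performance is preserved, report that the drug reduced sensitivity to an acute noxious pinch. State the clip force, placement, cutoff, and stopping rule in your methods so that readers know exactly what was timed.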